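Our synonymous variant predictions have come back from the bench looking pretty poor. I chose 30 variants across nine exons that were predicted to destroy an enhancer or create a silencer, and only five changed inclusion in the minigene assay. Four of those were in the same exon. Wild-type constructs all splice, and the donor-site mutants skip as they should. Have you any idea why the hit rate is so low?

Most likely, most of your exons are too well defined for one base change to matter. Your controls show that the assay works, and five in 30 is unsurprising for motif predictions. Sensitive variants tend to cluster in weak exons, as yours seem to. I'd consider these causes in order.

1. The exons are buffered by strong splice sites and redundant enhancers. Compare wild-type inclusion and MaxEntScan scores across all nine. If the responsive exon is weakest, that supports this explanation. Favour exons with roughly 30 to 80% inclusion next time.

2. The predictions overcall, because a substitution changes six overlapping hexamers and can replace one enhancer with another. Rescore all 30 by net change using ESRseq or HEXplorer, alongside SpliceAI, and see whether your five rise to the top.

3. Small shifts are being missed, since donor mutants only prove you can detect large ones. Use fluorescent RT-PCR at about 25 cycles with capillary sizing and three independent transfections.

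The most direct test is to weaken the donor in two unresponsive exons until wild-type inclusion is near half, then retest their variants. Effects that appear indicate buffering, though they don't establish an effect in the native gene. If nothing moves despite strong scores, try a relevant cell type with more native flanking sequence, or carrier RNA if available.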